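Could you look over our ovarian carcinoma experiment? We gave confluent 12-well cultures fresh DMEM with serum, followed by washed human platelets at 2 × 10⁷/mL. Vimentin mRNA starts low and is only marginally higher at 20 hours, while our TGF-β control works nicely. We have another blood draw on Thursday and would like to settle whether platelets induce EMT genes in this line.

Most people would add more platelets or thrombin. Extra platelets meet the same medium calcium, which probably triggers them too soon, and thrombin bypasses activation by the tumor cells.

On Thursday, first chelate that calcium with EGTA, delivered right before the platelets. Bracket the nearly equimolar dose of 2 mM with 0, 1, 1.5, 2.5 and 3.5 mM, expecting little induction beyond 3 mM. This window is not well established, so run buffer and TGF-β controls throughout. Adopt whichever dose raises platelet-induced vimentin most without shifting those controls or loosening cells.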